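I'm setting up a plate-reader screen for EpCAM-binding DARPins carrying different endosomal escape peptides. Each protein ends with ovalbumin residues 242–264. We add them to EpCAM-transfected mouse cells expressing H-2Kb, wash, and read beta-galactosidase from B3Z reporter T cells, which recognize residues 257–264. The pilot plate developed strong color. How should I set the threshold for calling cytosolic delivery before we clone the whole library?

Extend the ovalbumin segment to about residue 277–280 before cloning the library. Ending at 264 leaves the epitope's C-terminus ready to bind surface MHC-I, so your proteins could activate B3Z without entering a cell. No threshold can tell that color from true delivery. A native tail of 13–16 residues should block this shortcut and require proteasomal cleavage, whereas fewer than seven may be processed too poorly to present.

Those lengths come from one human HLA epitope on an antibody, so check them on your scaffold:

1. Keep the upstream flank and compare inserts ending at 271, 277 and 280.
2. Apply each at 0.2–1 µM, for 3 hours at 4 °C or 18 hours at 37 °C. Choose the strongest that signals only after warm treatment.
3. Require background with an escape-deficient DARPin and with EpCAM-negative H-2Kb cells, plus a large drop after TAP knockout.
4. Confirm that proteasome, ERAP1 and ER-to-Golgi inhibition each nearly abolish activation but spare pulsed minimal peptide.

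Then set your threshold from the redesigned escape-deficient control.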